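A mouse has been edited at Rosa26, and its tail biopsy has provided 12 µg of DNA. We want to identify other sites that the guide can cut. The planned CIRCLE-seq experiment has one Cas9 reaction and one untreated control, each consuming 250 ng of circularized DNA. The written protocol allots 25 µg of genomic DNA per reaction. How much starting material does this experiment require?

Let M be the input mass and R the fraction recovered as circles. For n reactions, we need M = n × 250 ng / R. The standard allotment assumes R = 0.01, giving 50 µg here. However, R is not a constant.

A fragment survives exonuclease selection only if adapters cap both ends. If each end ligates independently with probability p, and the other steps retain a fraction q, then R = qp². Tripling p would therefore multiply recovery by nine, with no change in fragment size.

Fragmentation creates those ends. Sonication may leave damage that hinders ligation, although this explanation is untested. Enzymatic fragmentation can give recoveries of several percent, and our sample needs just over 4%. The gain is not well replicated, so we should change the fragmentation and measure R before seeking more tissue.

First, put 3.5–4 µg in EDTA-free buffer, because EDTA inhibits the enzymes. Digest to a mean of 300 bp, for example with KAPA HyperPlus, taking the incubation time from a time course on similarly extracted spare DNA.

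Next, repair and A-tail the ends, ligate the uracil-containing stem-loop adapter, and select doubly capped molecules with lambda exonuclease and exonuclease I. Prepare their ends with USER enzyme and polynucleotide kinase, circularize at 5 ng/µL, and eliminate linear molecules with Plasmid-Safe DNase.

Circle mass divided by input now gives R. More tissue is necessary only if 500 ng / R exceeds 12 µg. Otherwise, finish making circles, cleave 250 ng in 100 µL with Cas9 and guide at 90 nM each, and prepare and sequence both libraries.

Because cleavage follows guide recognition, Rosa26 should rank near the top and the consensus should match the guide and PAM. Because fragmentation enzymes can join nearby opposite strands, unusual reads need inspection. Finally, cutting in a tube identifies only candidates, so confirm them by amplicon sequencing against wild-type controls, expecting roughly 0.1% background.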